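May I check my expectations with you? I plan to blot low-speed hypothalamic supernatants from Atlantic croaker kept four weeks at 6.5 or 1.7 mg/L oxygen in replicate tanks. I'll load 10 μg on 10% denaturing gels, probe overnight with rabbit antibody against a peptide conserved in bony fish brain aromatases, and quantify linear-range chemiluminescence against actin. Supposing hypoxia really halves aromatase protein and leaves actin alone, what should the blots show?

You should see a band at roughly 55 to 60 kDa that is about half as intense in the hypoxic fish, with an actin band near 42 kDa that looks the same in both groups. If you set the normoxic aromatase-to-actin ratio to 1, the hypoxic mean should be around 0.5, with some scatter among fish and tanks.

Thinking through the preparation, aromatase sits in the endoplasmic reticulum membrane, and a low-speed spin leaves microsomes in the supernatant, so you keep your target. Teleost brain is unusually rich in aromatase, which makes 10 μg a reasonable load. A 10% gel separates it comfortably from actin, and because you are measuring within the linear range, half the protein should give about half the background-subtracted signal.

The thing I pause over is that the antibody was designed from other fishes' sequences. Could it be reporting some unrelated croaker protein? To change your answer, that protein would have to bind the antibody, run at nearly the same position as aromatase and contribute a substantial share of the signal. If it were unaffected by hypoxia, it would pull the ratio towards 1. But croaker is a bony fish, and a peptide conserved across that group is very likely to be present in its enzyme too. Denaturation exposes the sort of linear epitope that a peptide antibody recognises, and you are probing a tissue where the real target is plentiful. Any stray bands at other sizes would simply be left out of the measurement. I see no reason here to expect a competing band strong enough to matter.

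So your expectation is sound. Quantify the band at the expected size, compare the treatments with tanks as your replicates, and look for a fall of about 50%.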